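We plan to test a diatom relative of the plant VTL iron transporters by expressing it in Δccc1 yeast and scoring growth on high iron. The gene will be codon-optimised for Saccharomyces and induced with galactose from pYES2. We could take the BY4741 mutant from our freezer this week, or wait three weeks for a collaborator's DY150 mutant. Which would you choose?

Foreign codon usage is the obvious worry, but your optimised gene takes care of that.

The choice treats two hosts as interchangeable because they lack the same gene. Yet laboratory lineages differ at many other loci, and these can determine whether a small contribution from an introduced protein ever shows up as growth.

Among plant VTLs, a protein can improve growth of the DY150 mutant while doing nothing visible for the BY4741 one. The reason is unknown, and the evidence is sparse even for plants, so for a diatom protein this is only a suspicion. Still, the error would be a false negative, and might send you looking for another substrate when iron was right.

I would wait for DY150 Δccc1, and ask for its wild-type parent too. Plate fivefold dilutions on galactose medium lacking uracil, with and without 5 mM FeSO4, using empty vector and Arabidopsis VIT1 as controls. Running the same plasmids in both backgrounds would show whether your protein shares the plant proteins' dependence on strain. If you run only one, make it DY150, and leave any BY4741 failure uninterpreted until that plate is in.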